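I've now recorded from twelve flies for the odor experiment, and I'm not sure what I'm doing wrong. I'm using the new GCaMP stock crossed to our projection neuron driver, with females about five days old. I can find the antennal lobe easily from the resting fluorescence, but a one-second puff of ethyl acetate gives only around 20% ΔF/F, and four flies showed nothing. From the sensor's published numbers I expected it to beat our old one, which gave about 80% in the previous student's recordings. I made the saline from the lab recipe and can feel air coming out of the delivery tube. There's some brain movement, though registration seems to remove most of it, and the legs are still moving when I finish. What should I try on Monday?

My best bet is that the odor isn't reaching working antennae, especially with four blank flies. Moving legs and bright resting fluorescence don't tell you that a fly can smell.

On Monday, check the prep first. The antennae must stay dry and free of glue, and their nerves are easily torn when you remove cuticle or muscle. Then check delivery, since the air you feel could be just the carrier stream. Make fresh ethyl acetate at 1:100 in paraffin oil, confirm that the valve sends air through the vial, and aim the tube from about 1 cm away. Include an oil blank and leave 30 to 60 seconds between puffs.

If a fly stays silent, finish by raising bath KCl to about 50 to 100 mM. A big response points to the antennae or delivery. A weak one suggests unhealthy tissue or bad saline, so confirm that the calcium went in and the pH is about 7.3 after bubbling.

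Alternate with old-sensor flies if you have any. If only those respond well, check the new stock's genotype and variant, since a brighter baseline can mean smaller ΔF/F. Trust that comparison over published purified-protein numbers, which are often measured without the magnesium that can raise some GCaMPs' baseline in cells.

Before then, reanalyze your best fly and one of the previous student's identically, using single glomeruli and background subtraction. Averaging over the whole lobe can easily turn 80% into 20%.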